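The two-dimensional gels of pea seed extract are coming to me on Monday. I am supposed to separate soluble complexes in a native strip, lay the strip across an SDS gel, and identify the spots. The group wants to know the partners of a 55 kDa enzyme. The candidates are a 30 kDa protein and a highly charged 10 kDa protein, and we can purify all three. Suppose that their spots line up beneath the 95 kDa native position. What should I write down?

A quick entry of "three-protein complex" would confuse arriving at the same place with being bound together. The second dimension tells me which chains were there, but it inherits every overlap from the first.

I know that purified human SDHAF4, a small assembly factor, forms a ladder by itself on 10% native gels and makes a complex of about 100 kDa run near 150. That picture isn't uniform across labs, and I must find out whether my pea protein does anything similar. If it does, its spot could be a free oligomer, with the real trio higher up.

So I need one cold native gel carrying extract, each purified partner, dilutions of the small protein and verified complexes. I'll follow every component along whole lanes. If the small protein gives a ladder, a single band by total-protein stain on an SDS gel will indicate self-oligomers. If a rung overlaps 95 kDa, I'll need material lacking the enzyme but retaining comparable small protein.

I'll start the purifications, arrange co-immunoprecipitations, and record a complex only where migration and binding concur.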